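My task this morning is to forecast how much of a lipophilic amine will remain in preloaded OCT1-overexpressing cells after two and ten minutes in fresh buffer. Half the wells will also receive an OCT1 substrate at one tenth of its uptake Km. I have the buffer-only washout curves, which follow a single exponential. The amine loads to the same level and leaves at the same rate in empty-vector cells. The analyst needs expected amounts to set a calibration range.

The usual approach takes outside occupancy, here about 9%, and predicts little change, but it overlooks what the added substrate might do inside. When a probe leaves through OCT1, a partner can inhibit efflux and roughly double retention within two minutes, even below Km and without inhibiting uptake. That size is known from only one pair, but it would matter for a calibration range.

Does my probe depend on OCT1 to leave? The empty-vector cells load and lose it identically, so the transporter contributes no appreciable share. Passive diffusion probably dominates. Even complete blockade of OCT1 should leave this washout essentially unchanged, and the ordinary forecast stands.

I will fit k from the existing buffer curves and calculate the remaining amount as A(t) = A(0) × exp(−kt) at two and ten minutes. Both arms get the same prediction, giving a treated-to-buffer ratio near one. The analyst can bracket the starting and ten-minute amounts with the normal margin, and we can run the plate as planned.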